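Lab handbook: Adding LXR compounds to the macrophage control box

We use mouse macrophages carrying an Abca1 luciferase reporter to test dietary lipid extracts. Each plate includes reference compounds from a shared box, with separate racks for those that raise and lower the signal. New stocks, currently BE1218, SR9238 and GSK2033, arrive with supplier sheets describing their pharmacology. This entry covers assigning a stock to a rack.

Racking by supplier description could put an activator among the suppressors. These relatives are all called inverse agonists, yet BE1218 partially induces astrocytoma ABCA1 reporters and the others repress them. That evidence is slim and may not transfer to mice.

1. Titrate each stock in our macrophages beside vehicle and T0901317, because direction must be measured locally.
2. Record 100 × (compound − vehicle)/(T0901317 maximum − vehicle), since the sign separates inducers from suppressors.
3. Rack by the working-dose value, leaving results within error unassigned.
4. Treat SRC1 coactivator recruitment to LXRβ as corroboration only, because it can overstate induction.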